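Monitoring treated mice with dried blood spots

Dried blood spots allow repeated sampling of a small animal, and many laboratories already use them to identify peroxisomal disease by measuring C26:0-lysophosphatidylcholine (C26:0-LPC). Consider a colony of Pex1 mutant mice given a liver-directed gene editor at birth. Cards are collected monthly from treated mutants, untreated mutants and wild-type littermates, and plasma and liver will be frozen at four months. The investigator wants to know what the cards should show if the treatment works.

Expect the cards to show little or no change. It is tempting to assume that a corrected liver clears every lipid containing C26:0, but each pool has its own sources and turnover. C26:0-LPC depends on phospholipid synthesis, remodeling and clearance, and a spot also contains uncorrected blood cells. Even within the liver, this species can stay at untreated levels for months while total C26:0, histology and gene expression approach normal. The total is measured after hydrolysis, so it can conceal an unchanged minor species.

Judge efficacy from plasma phytanic and pristanic acids, hepatic C27 bile acid intermediates and total hepatic C26:0. For each marker that separates the age-matched controls, calculate rescue as (untreated − treated) / (untreated − wild type), with a confidence interval. Then examine liver editing, histology and the peroxisomal membrane protein ABCD3. Suspect inadequate correction if these and the responsive lipids remain abnormal.

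The expectation for cards is extrapolated from liver and plasma in one mouse model, so compare each animal's final card with its own tissues. Whether the elevation is permanent or harmless is unknown.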